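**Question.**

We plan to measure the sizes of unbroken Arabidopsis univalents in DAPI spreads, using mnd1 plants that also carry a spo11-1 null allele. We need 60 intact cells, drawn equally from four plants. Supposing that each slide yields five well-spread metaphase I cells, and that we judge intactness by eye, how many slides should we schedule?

**Model answer.** The schedule relies on appearance to certify soundness, which overcounts usable samples whenever a fault shows only under later strain. In mnd1 dmc1, univalents can look whole and then fragment at anaphase II, probably because sister cohesion had held broken pieces together.

Such concealment requires breaks. SPO11-1 is needed to make programmed meiotic breaks, and these plants lack it, so there are none for the mnd1 defect to leave unrepaired.

Whole-looking univalents can therefore be accepted at metaphase I. Sixty cells at five per slide require twelve slides. Schedule three from each plant, measure fifteen cells per plant, and summarise the sizes with plants as the replicates.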